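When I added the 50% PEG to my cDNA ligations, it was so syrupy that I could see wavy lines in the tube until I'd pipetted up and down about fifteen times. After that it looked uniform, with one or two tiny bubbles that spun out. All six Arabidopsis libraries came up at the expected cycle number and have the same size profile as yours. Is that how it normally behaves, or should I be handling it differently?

Yes, that is exactly how 50% PEG behaves, and you handled it correctly. The wavy lines appear where the concentrated PEG and the rest of the reaction bend light differently, so their disappearance is a useful sign that mixing is complete. Fifteen strokes is quite typical, and a couple of tiny bubbles that spin out do no harm. With all six libraries coming up at the expected cycle number and showing the right size profile, there is no reason to change anything.

For easier pipetting, let the PEG reach room temperature first, draw it up slowly and leave the tip in the liquid for a few seconds so the full volume enters. Dispense slowly too, since it clings to the tip. Wide-bore tips or a positive-displacement pipette help if you have them. For bigger batches, you can premix the PEG and ligation buffer with about 10% extra, then add the ligase just before use.

Keep mixing until the lines vanish, give the tubes a quick spin, and take these six on to sequencing.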